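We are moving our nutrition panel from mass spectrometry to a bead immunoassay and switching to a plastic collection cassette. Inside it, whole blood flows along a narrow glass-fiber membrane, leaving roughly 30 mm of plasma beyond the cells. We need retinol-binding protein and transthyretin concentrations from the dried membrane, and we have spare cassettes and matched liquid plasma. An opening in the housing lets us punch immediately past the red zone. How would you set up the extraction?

Open the housing and remove the membrane. That convenient opening lies where protein yield per area can approach twice that of the plasma farther along. The imbalance is already in the extract, so changing detectors will not remove it.

The best distances are not established across designs. Run three cassettes from each of at least two donors, divide the plasma into successive 5 mm segments, and locate where unnormalized recovery per area flattens.

Unless that profile says otherwise, reject everything up to 5 mm past the cell boundary and elute the full 5 to 20 mm length. A long, consistently placed piece averages over the mild decline that remains. Use your liquid samples to establish microliters per square centimeter for this window, then multiply by area to obtain volume.

Assay total protein in every eluate as well. If the analytes move in step across replicates, apply corrected value = measured value × (average total protein / this eluate's total protein). Preserve uncorrected values, since total protein may truly vary with nutrition. Finally, require each analyte's coefficient of variation to be under 20%, and examine its membrane-to-liquid ratio in several donors.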